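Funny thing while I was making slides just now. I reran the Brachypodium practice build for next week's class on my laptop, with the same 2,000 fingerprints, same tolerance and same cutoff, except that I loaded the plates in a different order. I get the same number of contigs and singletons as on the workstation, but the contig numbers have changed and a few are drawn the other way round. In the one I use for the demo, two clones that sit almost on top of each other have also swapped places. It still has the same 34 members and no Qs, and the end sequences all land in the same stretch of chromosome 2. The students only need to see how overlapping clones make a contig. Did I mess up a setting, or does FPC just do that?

FPC just does that, and nothing here suggests a wrong setting. The same contig and singleton counts, the same 34 members, no Qs and the same location on chromosome 2 mean that you have effectively the same map. Loading the plates in a different order is enough to account for all three differences.

- Contig numbers are just labels handed out during the build, so they can change when the clones are encountered in a different order.
- Orientation is arbitrary, because fingerprints show which clones share bands but say nothing about which way the contig points along the chromosome. That comes from markers or end sequences.
- Two clones that nearly coincide have almost the same bands, leaving little evidence for which comes first. FPC searches for a good ordering rather than testing every possible one, so near ties can fall either way.

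There's no need to rebuild. For the class, pick one build, take your screenshots from it, and copy that saved project folder to the teaching machines so that everything matches the slides. If the students will run their own builds, give them the name of a clone in the middle of the demo contig to search for, since the contig number may differ, and warn them that theirs could be a mirror image of yours.

If anyone asks about the swapped pair, it makes a nice teaching point: fingerprints are much better at showing that clones overlap than at fixing their exact order.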